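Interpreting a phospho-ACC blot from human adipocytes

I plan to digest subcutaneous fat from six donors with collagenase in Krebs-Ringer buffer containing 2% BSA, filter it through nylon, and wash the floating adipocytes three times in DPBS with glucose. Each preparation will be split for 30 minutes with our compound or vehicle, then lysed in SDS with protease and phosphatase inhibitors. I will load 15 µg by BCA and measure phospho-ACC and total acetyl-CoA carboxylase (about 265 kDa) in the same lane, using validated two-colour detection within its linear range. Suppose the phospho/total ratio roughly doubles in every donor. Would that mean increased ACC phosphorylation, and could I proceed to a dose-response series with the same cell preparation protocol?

The quantity of interest is phospho-ACC divided by total ACC in one lane, compared between two portions of the same preparation. An artefact must therefore change that ratio differently in compound and vehicle samples, and do so in all six donors.

Albumin carried over from digestion would register in the BCA assay, and residual lipid can also inflate the reading, so a nominal 15 µg might contain less cellular protein. However, three albumin-free washes remove most of the BSA, and any remaining loading error scales both signals together. Albumin also runs near 66 kDa, far from ACC. Incomplete transfer of a 265 kDa protein cancels similarly, because both signals come from the same band, while validated detection within the linear range addresses saturation and channel interference.

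Collagenase digestion and handling can stress adipocytes and activate AMPK, raising basal ACC phosphorylation. Splitting after isolation gives both arms the same history, and a raised baseline would tend to compress a response. Glucose in the washes limits fuel deprivation. Lysis in SDS with inhibitors rapidly stops kinases and phosphatases, making a consistent difference arising after lysis implausible.

The ratio could also rise through a falling denominator, but selective loss of half the ACC within 30 minutes is unlikely for this long-lived protein and would be apparent in the total channel. The measurement does not distinguish direct AMPK activation from energy stress or reduced dephosphorylation, but each would be a real increase in phosphorylation, which is all that is being claimed.

A doubling in every donor can be read with high confidence as increased ACC phosphorylation at the measured site. Proceed to the dose-response series with the same cell preparation protocol.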